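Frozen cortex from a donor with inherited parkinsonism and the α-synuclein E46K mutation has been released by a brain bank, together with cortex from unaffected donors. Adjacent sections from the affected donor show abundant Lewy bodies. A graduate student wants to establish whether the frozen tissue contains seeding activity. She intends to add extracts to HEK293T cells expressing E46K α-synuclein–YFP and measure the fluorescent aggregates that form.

**1. Would a blank plate show that the tissue lacks seeds?**

It would not. A reporter can share a brain seed's sequence and still miss it entirely. One proposed reason is that the cells divide about once a day, diluting slow-growing aggregates that would persist in neurons. With Lewy bodies present, a blank should make her doubt the reporter.

**2. Which construct is the most important addition, and why?**

She should add full-length α-synuclein–YFP bearing E46K and A53T together. The first mutation is meant to accommodate the seed's fold, and the second to make aggregation fast enough. This is the preferred reporter for E46K fibrils passaged in E46K mice, but the evidence is narrow, and human seeds may behave differently.

**3. How can she find out what works for her tissue?**

She should test wild-type, A53T, E46K and double-mutant reporters on affected and unaffected cortex. Around day four, she divides summed aggregate fluorescence by cell number and selects the reporter that best distinguishes affected tissue from its own control baseline. If none responds, seeding remains undetermined.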